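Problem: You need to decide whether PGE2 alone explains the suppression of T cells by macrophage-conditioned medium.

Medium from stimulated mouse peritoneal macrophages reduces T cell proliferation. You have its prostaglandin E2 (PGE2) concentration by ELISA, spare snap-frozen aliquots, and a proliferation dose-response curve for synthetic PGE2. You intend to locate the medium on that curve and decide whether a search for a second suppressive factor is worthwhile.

Verify the concentration before using the curve. An inflated value credits PGE2 with too much suppression and could end your search prematurely. ELISA can read notably high in this material, probably because the antibody also binds related cyclooxygenase products. Such lipids can pass dilution and spike recovery tests, and they disappear along with PGE2 under cyclooxygenase inhibitors.

The remedy is isotope-dilution liquid chromatography with tandem mass spectrometry (LC-MS/MS).

1. Retrieve cell-free aliquots frozen at collection, reserving a partner of each for ELISA. Include blank medium and known PGE2 spikes.
2. Add 2–3 ng of PGE2-d4 per 1 mL before extracting, and record the exact amount.
3. Extract successively with acidified isopropanol plus hexane, hexane, and chloroform plus methanol. Combine and dry the organic phases, then reconstitute in 100 µL methanol.
4. Run on C18 in negative mode, recording m/z 351.2→271.1 for PGE2 and 355.2→275.1 for PGE2-d4. Use authentic standards to verify separation from PGD2, which has the same transition as PGE2.
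5. Reject peaks with signal-to-noise below five or fewer than seven points.
6. Read nanograms from a concurrent calibration of PGE2/PGE2-d4 area ratios and divide by the starting volume. Convert at 2.84 nM per ng/mL.
7. Allow for the medium's dilution in the T cell wells, then test that dose beside the medium itself.

Similar suppression suggests that PGE2 is sufficient. Clearly weaker suppression by synthetic PGE2 justifies looking for other contributors.

Not every laboratory finds an assay gap, so calculate ELISA divided by LC-MS/MS for your pairs. Values near one support the kit, but no ratio should be carried to another treatment or cell type.

Without LC-MS/MS, label the reading immunoreactive prostaglandins and regard it as a probable upper estimate. Test threefold dilutions down to about a hundredth of it. If your conclusion changes across that range, the question remains open.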